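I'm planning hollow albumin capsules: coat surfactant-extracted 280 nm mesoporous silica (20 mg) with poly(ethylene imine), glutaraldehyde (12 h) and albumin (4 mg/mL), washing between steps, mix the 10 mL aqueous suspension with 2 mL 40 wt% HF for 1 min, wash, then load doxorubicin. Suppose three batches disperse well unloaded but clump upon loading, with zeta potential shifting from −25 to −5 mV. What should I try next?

My first thought is whether one minute of HF really empties these capsules. Template etching relies on excess acid, a permeable coat and silica thin enough to dissolve in time. I estimate roughly 45 mmol of HF against 0.33 mmol of silica, about twenty times the requirement. Hydrated, cross-linked albumin passes HF readily, and mesoporous walls are only nanometres thick. Substantial leftover core therefore seems unlikely, and it wouldn't readily explain clumping that begins only with loading.

Next I consider what keeps albumin particles apart, which is largely their negative charge. Doxorubicin is mostly cationic near neutral pH and also stacks with itself. Surface binding would cancel that charge, and −5 mV leaves too little repulsion. I'd check that both zeta readings use the same medium, since salt or acidification by the hydrochloride could contribute.

I read this as aggregation from charge neutralisation, so I'd next titrate the drug-to-capsule ratio downward, trying a half, a quarter and a tenth. I'd add drug slowly to dilute, stirred capsules in about 10 mM HEPES at pH 7.0 to 7.4, avoiding phosphate, alongside a buffer-only control. I'd keep the highest measured loading that preserves size, probably around −20 mV. If that carries too little drug, I'd graft PEG onto the shells.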